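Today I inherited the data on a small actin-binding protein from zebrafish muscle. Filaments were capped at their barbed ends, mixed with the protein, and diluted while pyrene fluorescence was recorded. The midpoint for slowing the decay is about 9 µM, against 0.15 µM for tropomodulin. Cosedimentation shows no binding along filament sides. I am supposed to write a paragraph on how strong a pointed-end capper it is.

I cannot write "sixtyfold weaker" without qualification. Excluding side binding does not turn a depolymerization midpoint into an affinity. A capper may stop addition at a hundredth of the dose that slows loss, so ours could still rival tropomodulin. The precedent is narrow, so I must measure it.

I will preincubate capped seeds with each protein, from low nanomolar to micromolar, then add 2 µM actin (8% pyrene-labeled). Fitting control-normalized initial slopes against concentration c to 1 − A·c/(K + c) gives maximal inhibition A and an apparent dissociation constant K. My paragraph will rank growth and loss separately.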